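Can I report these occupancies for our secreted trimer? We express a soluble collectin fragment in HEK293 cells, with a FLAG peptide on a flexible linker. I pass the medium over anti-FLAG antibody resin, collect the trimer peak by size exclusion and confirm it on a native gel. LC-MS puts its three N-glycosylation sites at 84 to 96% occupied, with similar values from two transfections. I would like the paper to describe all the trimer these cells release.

Best answer: Yes. Antibody purification can inflate occupancy, even far from the epitope, when binding depends on the protein's conformation or glycans and so selects a subpopulation. Your antibody recognizes a linear peptide tag, which requires neither a particular fold nor a glycan. You have already used tag capture and size exclusion, the appropriate route for describing secreted trimer.

For each site, divide the glycosylated peptide signal by the sum of glycosylated and unglycosylated signals. Report those values as planned, stating the purification route and the variation between transfections.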